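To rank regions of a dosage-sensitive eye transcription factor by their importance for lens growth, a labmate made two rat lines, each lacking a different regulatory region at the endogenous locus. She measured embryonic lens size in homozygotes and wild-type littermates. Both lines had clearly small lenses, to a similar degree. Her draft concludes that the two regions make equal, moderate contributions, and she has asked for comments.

Ranking these homozygotes now could make an essential region look only moderately useful. Either deletion might raise protein two- to threefold, letting quantity partly offset poor function despite the small lenses. She should start crossing both lines to null carriers immediately. Using an antibody to a shared, retained region, she should measure stage-matched cells, subtract the null signal, and divide by the similarly corrected wild-type signal. For each line, she should rank using the genotype closest to one, whether homozygous or deletion-over-null. Such compensation may not extend to her factor, which these measurements will help establish.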